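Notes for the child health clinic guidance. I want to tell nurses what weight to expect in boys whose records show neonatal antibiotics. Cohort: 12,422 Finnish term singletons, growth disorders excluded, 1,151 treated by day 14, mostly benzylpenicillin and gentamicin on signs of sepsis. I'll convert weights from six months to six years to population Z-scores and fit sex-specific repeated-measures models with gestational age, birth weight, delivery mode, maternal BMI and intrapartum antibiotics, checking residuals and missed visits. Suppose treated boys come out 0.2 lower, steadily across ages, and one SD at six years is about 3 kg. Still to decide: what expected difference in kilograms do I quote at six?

A treated newborn typically experiences a suspected infection, blood sampling, perhaps separation and interrupted feeding, and several days of benzylpenicillin and gentamicin. The drugs clear soon after the course ends, while his gut community may take much longer to recover. By six years he is no longer in that acute state, and the scales record whatever remains of the whole episode, together with everything since.

This raises the possibility that the illness, rather than its treatment, accounts for the lower weight. It could account for some or even all of the difference, and the listed covariates cannot separate the two. However, nurses are being told what to expect in a boy with that record. He arrives with the same mixture of illness and treatment as the boys in the cohort, so the association is the relevant quantity whichever caused it. The distinction would matter only if the guidance blamed the drugs or advised on prescribing.

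A second question is whether an estimate spanning infancy to school age still applies at six. An early deficit followed by catch-up would make the average misleading, but here the difference is steady across ages and missed visits are being checked. The conversion is therefore 0.2 multiplied by the six-year SD of about 3 kg. Weight is somewhat skewed at that age, but over so small a shift the resulting error is roughly a tenth of a kilogram at most.

The figure to quote is about 0.6 kg lighter at six years, with the model's confidence limits converted in the same way. Suitable wording is: "Term-born boys given antibiotics in their first two weeks weigh, on average, about 0.6 kg less at six than otherwise similar untreated boys. This is small compared with normal variation and does not show that antibiotics caused it. Faltering growth should be assessed as usual."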